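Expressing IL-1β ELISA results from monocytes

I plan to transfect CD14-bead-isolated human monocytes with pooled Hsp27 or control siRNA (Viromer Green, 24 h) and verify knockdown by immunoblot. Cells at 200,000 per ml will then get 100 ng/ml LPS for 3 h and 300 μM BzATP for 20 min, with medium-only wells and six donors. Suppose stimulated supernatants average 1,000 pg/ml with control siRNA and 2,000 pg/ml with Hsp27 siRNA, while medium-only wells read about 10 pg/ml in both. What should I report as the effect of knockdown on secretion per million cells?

Let's follow a monocyte through the experiment. It spends a day with polymer and siRNA, which its nucleic acid sensors might detect. LPS then builds up pro-IL-1β for three hours, and BzATP triggers processing and release within minutes.

Could transfection itself supply the signal? Medium-only wells read 10 pg/ml in both arms, just 1% of the stimulated control. Silent priming would not show there, but both arms receive the same carrier, and 100 ng/ml LPS is already a strong priming dose. The Hsp27 pool would need a sequence-specific effect large enough to double that response, which is unlikely and has no support in these readings.

Our monocyte might also die during the day's wait. Setting the density to 200,000 viable cells per ml after transfection accounts for that, and the short stimulation leaves little time for numbers to diverge before release is triggered.

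So we divide by 0.2 million cells per ml and report 5 ng per million cells with control siRNA and 10 ng with Hsp27 siRNA. Knockdown increases stimulated IL-1β release about twofold, by 5 ng per million cells, with the uncertainty taken from the six paired donors. Subtracting the background of 0.05 ng per million cells changes essentially nothing.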